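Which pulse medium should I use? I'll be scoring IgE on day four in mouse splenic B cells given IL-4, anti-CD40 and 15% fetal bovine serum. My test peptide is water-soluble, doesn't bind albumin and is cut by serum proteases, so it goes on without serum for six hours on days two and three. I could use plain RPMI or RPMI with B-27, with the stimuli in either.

Best answer: Your options differ in how much of a rich mixture they replace. Cells in a bare medium can lack one minor requirement and look incapable. Gut bacteria kept in diluted fecal liquid show almost no DNA labelling, probably because it cannot sustain replication, yet label well once broth is mixed in. Plain RPMI would likewise understate what your cells can do, leaving less IgE response for testing the peptide.

Specifically, serum glucocorticoids support IgE switching, and two six-hour absences reduce it while IgG1 holds. Choose B-27, which contains corticosterone and restores IgE fully. Use it in peptide and vehicle wells alike. If a later compound binds its albumin, substitute 100 ng/mL corticosterone during each pulse.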